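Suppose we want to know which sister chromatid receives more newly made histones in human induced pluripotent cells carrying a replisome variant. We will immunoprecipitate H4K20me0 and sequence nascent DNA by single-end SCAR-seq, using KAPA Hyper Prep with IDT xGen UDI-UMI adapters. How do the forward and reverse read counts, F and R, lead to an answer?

DNA grows from 5′ to 3′, so the nascent leading strand is forward to the right of an initiation zone and reverse to its left. If reads match nascent DNA, leading bias therefore makes P = (F − R)/(F + R) positive on the right and negative on the left.

If reads represent the complement, F and R trade places and we measure −P. This appears to occur with the chosen library workflow in mouse stem cells. Our human variant cannot reveal it, because its true direction is the unknown.

We therefore need a known answer. Process H4K20me2 from MCM2-2A mouse embryonic stem cells identically, without correction, and look for the leading pattern derived above. If it is inverted, first try (R − F)/(R + F) for it and the matching samples. That expression already contains the multiplication by −1, so another would undo it.

Is success guaranteed? The algebra is exact for a strand swap, but whether our libraries have one must come from the control. We adopt the formula that makes it leading-biased and read H4K20me0 accordingly.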